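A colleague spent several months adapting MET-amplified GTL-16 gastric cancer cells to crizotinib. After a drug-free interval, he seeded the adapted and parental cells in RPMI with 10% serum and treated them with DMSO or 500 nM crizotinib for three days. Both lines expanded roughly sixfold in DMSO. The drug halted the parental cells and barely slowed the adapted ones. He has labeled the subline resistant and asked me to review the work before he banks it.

A hasty verdict of resistance can mistake cells that were never growing for cells that grow through a drug. With MET amplification, that danger arises when a line still requires HGF and the medium supplies too little, as may happen in cultures newly separated from tumor stroma. Such cultures need HGF from first plating and drug tests with and without it. The evidence is sparse and labs do not all agree, so look at the controls of the line in front of you.

Here, both lines expanded about sixfold with no added HGF. The parental cells also stopped under crizotinib, which fits the known ligand-independent signaling of GTL-16. Neither culture was starved of ligand, and his design and interpretation are sound. Supplementing with HGF could reduce inhibitor sensitivity and blur a clear comparison.

He can finish in the ordinary way.

1. Keep the same medium, seeding density and DMSO concentration for both lines.

2. Report growth as log2(final count/starting count). Sixfold expansion is about 2.6 doublings, which leaves ample room to detect inhibition.

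3. Compare each treated culture with its own vehicle control, and keep the parental line in every run to show that the drug is active.

4. Repeat on separate days over a range of concentrations to measure how far sensitivity has shifted.

5. Blot for phosphorylated and total MET with and without crizotinib. Persistent phosphorylation would suggest that the drug no longer suppresses its target, whereas growth despite suppression would suggest another pathway has taken over.

6. Record MET copy number in both lines by qPCR against a reference gene and normal DNA, since it can change during selection.

7. Confirm identity and mycoplasma status, then freeze the subline alongside its parent.

I am happy for the vials to be labeled resistant to 500 nM crizotinib.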